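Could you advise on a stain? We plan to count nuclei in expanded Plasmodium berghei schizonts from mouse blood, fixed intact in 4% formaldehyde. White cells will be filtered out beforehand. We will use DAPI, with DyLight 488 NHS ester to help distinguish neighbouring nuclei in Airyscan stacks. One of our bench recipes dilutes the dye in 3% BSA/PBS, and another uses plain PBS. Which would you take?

Mouse leukocyte nuclei might ordinarily confuse the count, but your filtration deals with those.

What your recipes differ in is the vehicle for a nonselective stain. It is tempting to rank vehicles by how little they interfere with the reaction, but they can also alter the relative prominence of structures, and counting depends on contrast at the borders.

In P. falciparum, plain PBS makes this dye favour rhoptries and other dense protein, whereas 3% BSA makes it delineate the red cell, parasite and nuclear membranes. I suspect that plain PBS would likewise leave your nuclei harder to separate, and so undercounted. The evidence is limited and the cause unknown, however, so your species needs its own test.

I'd favour BSA, after trying both recipes on pieces of a single gel. Use 10 µg/mL dye for 2.5 hours at room temperature in the dark. If the effect carries over, single slices from the BSA piece should show host and parasite outlines and a rim around each nucleus, whichever piece is brighter. In that case, subtract the NHS channel from DAPI, build 3D surfaces, and check them against hand counts before staining the whole batch.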